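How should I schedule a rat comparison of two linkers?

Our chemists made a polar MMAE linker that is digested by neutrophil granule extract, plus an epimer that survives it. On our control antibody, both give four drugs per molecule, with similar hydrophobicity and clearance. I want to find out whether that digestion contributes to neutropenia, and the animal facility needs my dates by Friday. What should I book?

The customary single dose with counts a week later risks a false negative. Early toxicity appears to track hydrophobicity, which you have matched, whereas cleavage seems to cause slowly accumulating damage.

Book 29 days. Give vehicle or each conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Judge the pair on neutrophils and reticulocytes from day 22 (predose) and day 29, backed by terminal marrow histology. The timing is provisional, so also bleed before the second dose to see whether any gap really opens late. Keep dosing if that sample looks normal.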